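Gene signature scores are meant to tell me which state a cell is in, with the highest score supplying the label. But the control genes subtracted from each signature can match it poorly, giving it a built-in offset. One label may then win whatever the cell is.

Calcium imaging is meant to report firing. Yet in hippocampal slices, neurons that have switched on the gene Fos glow less per spike, for unknown reasons, so their firing in living animals is probably undercounted. In both readings, I see numbers compared as though they shared a scale when they don't.

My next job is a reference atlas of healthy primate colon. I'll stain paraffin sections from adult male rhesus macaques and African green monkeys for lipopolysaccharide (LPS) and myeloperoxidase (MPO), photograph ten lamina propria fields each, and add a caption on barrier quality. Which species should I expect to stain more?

Each species could have its own offset, like a signature, or its own signal per event, like the neurons, since staining reflects retention and resident cells too. Analogy can't give me the direction. Limited observations do: healthy green monkeys stain more, matching some rhesus with chronic SIV, although their epithelium is intact and distant nodes are almost free of LPS. Captioning them "leakier" would be wrong.

I have no reliable correction factor, so I'll give each species its own reference range, against which disease can be judged. The barrier captions will rest on the percentage of epithelial length broken in claudin-3 stains, and on whether microbial products reach the axillary nodes.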